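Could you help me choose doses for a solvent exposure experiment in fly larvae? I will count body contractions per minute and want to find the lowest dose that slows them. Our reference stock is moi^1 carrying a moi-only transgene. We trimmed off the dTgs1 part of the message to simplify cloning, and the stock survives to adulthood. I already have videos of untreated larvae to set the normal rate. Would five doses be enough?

Your untreated counts come from larvae that make Moi and dTgs1 from one mutant message. The moi^1 allele roughly halves dTgs1, and adding Moi restores survival without correcting that shortage. These larvae may already be slow, which could hide a solvent effect.

Before choosing doses, rebuild the reference with both coding sequences intact in their natural arrangement. Compare it with background-matched wild type for contraction rate and for dTgs1 on replicated, loading-normalized western blots. Once both agree, record a fresh baseline and pilot your five doses in that stock.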